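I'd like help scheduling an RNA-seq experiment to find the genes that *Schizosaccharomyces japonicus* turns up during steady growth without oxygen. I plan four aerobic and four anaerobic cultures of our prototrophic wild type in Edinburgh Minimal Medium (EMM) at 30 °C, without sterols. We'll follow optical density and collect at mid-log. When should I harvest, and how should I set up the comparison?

First establish that your anaerobic cells will reach mid-log, or you may sequence arrested cells and call their profile oxygen regulation. The species grows without oxygen or sterol additions, sometimes at nearly aerobic speed in EMM at 37 °C. But other labs see anaerobic EMM fail, a difference that has yet to be explained.

1. Rehearse at 30 °C with replicates in EMM and yeast extract with supplements (YES). Go from air-grown overnights to oxygen-purged precultures, then subculture in the same medium as log phase closes. Believe only growth that survives this step.
2. Run aerobic EMM too, and carry living *S. pombe* through both anaerobic media. Should it keep growing, check for oxygen and redo the rehearsal.
3. Use EMM if it passes. If your strain stalls solely in anaerobic EMM, at either stage, adopt YES or defined, buffered, supplemented yeast nitrogen base. Both work anaerobically at 30 °C; confirm yours does locally. If it stalls elsewhere too, review strain, media and setup.
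4. Grow all eight cultures in the selected medium, preculturing as above, and harvest at matched mid-log densities read from each condition's curve.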